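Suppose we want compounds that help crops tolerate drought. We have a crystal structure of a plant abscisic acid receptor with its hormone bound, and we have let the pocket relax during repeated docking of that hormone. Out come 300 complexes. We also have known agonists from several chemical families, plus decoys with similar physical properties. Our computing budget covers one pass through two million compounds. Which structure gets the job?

You probably want the one that puts the hormone back where the crystallographer found it. But what happens just before screening? We delete the hormone. Only the cavity matters, and a faithful pose may have tightened it against other scaffolds. A backward pose may have opened just the space they need.

So we audition varied candidates. Normalize the docking and protein-quality scores, add them with equal weight, and retain roughly 25 complexes. For each, record which residues make which types of contact. That is an interaction fingerprint. The distance between two fingerprints is one minus their shared contacts divided by the contacts found in either. Build a hierarchical tree and cut it around 0.6.

Now take the top scorer from each branch, even a branch holding one odd-looking complex. Dock the agonists and decoys into these and the untouched crystal, and see which brings agonists to the top earliest. The crystal may win.

Support for this approach comes from a few GPCRs, so for our plant protein, reserve some agonists to check the choice.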